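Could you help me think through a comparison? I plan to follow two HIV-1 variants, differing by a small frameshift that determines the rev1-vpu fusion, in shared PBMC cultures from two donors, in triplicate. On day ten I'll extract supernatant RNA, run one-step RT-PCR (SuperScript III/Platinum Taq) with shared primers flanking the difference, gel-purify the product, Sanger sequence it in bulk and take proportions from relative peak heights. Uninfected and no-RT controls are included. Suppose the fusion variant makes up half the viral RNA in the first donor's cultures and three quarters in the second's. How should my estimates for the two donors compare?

Your estimate should be clearly higher for the second donor, at roughly 75% fusion variant against roughly 50% for the first. That corresponds to peak ratios near 3:1 and 1:1.

The two templates use the same primers and are almost identical in length and sequence, so they should be reverse transcribed and amplified with very similar efficiency. They will also run together on an ordinary agarose gel, so purification should preserve their proportions.

Beyond the frameshift, the trace becomes two overlapping sequences that are out of register. Because you know both sequences, you can assign the peaks wherever they differ. Individual peak heights vary with base and sequence context, so average across several such positions, using the same ones for both donors. Any remaining bias will be largely shared, and a rough error of five to ten percentage points would not hide a gap of 25. With clean controls and consistent triplicates, the traces should give both the right order and about the right size of the difference.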